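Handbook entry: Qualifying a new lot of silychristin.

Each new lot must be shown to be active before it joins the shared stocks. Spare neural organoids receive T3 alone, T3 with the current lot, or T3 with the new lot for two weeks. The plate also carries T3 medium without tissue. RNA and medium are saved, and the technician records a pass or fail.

The two-week co-exposure matters, because active silychristin can then raise T3-responsive transcripts. Demanding lower expression could fail a good lot.

1. Measure T3 48 hours after a complete medium change, so that wells are comparable.
2. Calculate depletion = 1 − (T3 with tissue / T3 without tissue), which tracks hormone handling directly.
3. Pass lots that reduce depletion like the current lot, provided tissue is intact, since damage mimics inhibition.
4. Check that 3,3′-T2 / (3,3′-T2 + 3′-T1) resembles T3 alone, because a large rise suggests deiodinase inhibition.

Evidence is limited, so establish pass limits locally.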